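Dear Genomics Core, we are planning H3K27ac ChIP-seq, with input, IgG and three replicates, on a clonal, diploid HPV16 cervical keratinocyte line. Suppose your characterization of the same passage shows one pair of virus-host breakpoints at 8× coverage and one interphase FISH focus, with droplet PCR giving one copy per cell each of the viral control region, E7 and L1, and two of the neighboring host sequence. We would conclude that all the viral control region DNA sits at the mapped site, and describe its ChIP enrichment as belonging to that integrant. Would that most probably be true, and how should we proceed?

Reads from within the viral control region cannot reveal which copy they came from, so the attribution depends on whether other copies exist. The plausible sources are episomes, tandem repeats at the integration site and a second integrant.

Sequencing at 8× could miss a junction, and a single FISH focus could conceal a tandem array or coexist with faint episomes. Neither observation would suffice alone. Droplet PCR, however, counts the control region regardless of its location, and it finds one copy per cell, with E7 and L1 in agreement. An array, an additional integrant carrying that region or an appreciable episome population should raise the count. Two copies of the neighboring host sequence also argue against local amplification or amplified virus-host circles.

A mixture of virus-free cells and cells with many copies could average to one, but that fits poorly with a clonal line showing a single focus. Likewise, an integrant lacking the control region would need a separate source that happened to supply exactly one copy. Characterizing the same passage makes drift during culture a small concern.

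The conclusion is therefore most probably true. Proceed with the planned ChIP-seq, input, IgG and three replicates, align to a combined human and HPV16 reference, and describe control region enrichment as belonging to the mapped integrant.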